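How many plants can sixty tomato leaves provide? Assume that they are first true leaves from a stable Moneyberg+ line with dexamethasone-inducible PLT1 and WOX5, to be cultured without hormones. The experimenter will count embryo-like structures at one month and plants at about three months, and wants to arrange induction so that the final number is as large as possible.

Each plant requires two events: a structure must form, and it must mature. Let N be structures per leaf, m the fraction reaching the cotyledonary stage, and g the fraction of those that grow into plants. Then:

Expected plants = 60 × N × m × g.

Maximizing N is safe only if the other factors hold up. With 10 µM dexamethasone throughout the medium, N is large but m is essentially zero, as development stops at the globular stage. With local delivery from alginate beads, N is smaller but embryos mature, so the product is greater.

Nothing in this argument requires knowing why m collapses. Competition, high overall PLT1 and WOX5 levels and prolonged induction are all unproven possibilities.

Two things follow. The useful early measurement is N × m, or cotyledonary embryos per leaf, and induction should be local. Therefore, gel 10 µl drops of sterile 1.6% alginate in 1% calcium chloride, equilibrate them for over an hour in liquid medium, and steep them in medium with 10 µM dexamethasone, taking two hours as a first guess. Lay the leaves on inducer-free plates, put a bead on each upper surface, and begin scoring cotyledonary embryos at four weeks.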